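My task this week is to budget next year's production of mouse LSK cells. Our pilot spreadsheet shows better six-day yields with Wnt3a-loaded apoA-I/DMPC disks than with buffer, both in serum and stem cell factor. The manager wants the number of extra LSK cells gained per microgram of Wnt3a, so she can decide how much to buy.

Subtracting buffer yield could make Wnt3a look a better buy than it is. Unloaded disks can increase total and absolute LSK numbers without measurably stabilizing β-catenin, whatever HDL does in mice or LDL-stimulated cultures.

That evidence is slim, so before ordering I'll repeat the pilot with buffer, loaded disks and empty disks matched in composition, dose and feeding. LSK yield is viable count times the LSK fraction of viable cells. Her figure is loaded yield minus empty yield, divided by micrograms of Wnt3a used. Empty over buffer will show what the carrier supplies alone.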